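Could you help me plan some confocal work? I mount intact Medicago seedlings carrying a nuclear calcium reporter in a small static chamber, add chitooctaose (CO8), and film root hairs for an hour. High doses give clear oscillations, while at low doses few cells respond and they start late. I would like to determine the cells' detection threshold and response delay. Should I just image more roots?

Protect the CO8 first. Root chitinases can halve it in about 10 minutes, and fragments under four residues trigger no oscillations, so extra roots would repeat the bias. Soak seedlings in 1 mM acetazolamide for 30 minutes, then maintain 1 mM in the chamber with every CO8 dose. With breakdown slowed, expect spiking to start earlier and at lower concentrations. Compare delays and responding fractions against controls matched for solvent and pH, and confirm that inhibitor alone gives no spikes. Some cleavage persists, so your threshold remains an apparent one.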